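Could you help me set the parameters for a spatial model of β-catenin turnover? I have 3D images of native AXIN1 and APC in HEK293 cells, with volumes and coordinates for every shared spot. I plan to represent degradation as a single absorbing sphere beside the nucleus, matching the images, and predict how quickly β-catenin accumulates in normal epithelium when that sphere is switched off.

Verify the sphere first. Adenoviral E1B-55k in HEK293 can pack native AXIN1 and APC into one 1–4 µm aggregate, and nobody knows whether it degrades β-catenin. Its prominence differs among labs and position is inconclusive, so co-stain your cells for E1B-55k. Build a hole-filled 3D mask from that channel and tabulate overlapping objects apart from other foci and diffuse signal. Check for dispersal with two independent E1B-55k siRNAs against a control. Take your model's geometry from a WNT-competent line lacking E1B-55k, allowing for complexes too small to resolve.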